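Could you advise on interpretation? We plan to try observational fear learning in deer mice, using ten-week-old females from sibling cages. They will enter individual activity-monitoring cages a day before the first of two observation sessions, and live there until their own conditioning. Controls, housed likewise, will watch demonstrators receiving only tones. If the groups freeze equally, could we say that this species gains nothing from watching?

Only under those living conditions. All your animals undergo the same change just before testing, and a state acquired then can persist and mute a response in every one of them. Matched controls won't reveal that. Fat from fasted rats offers an example: in culture it fails to respond to angiotensin II, probably for lack of a signalling protein, although fat from fed rats collected in the middle of the light period responds.

Your monitoring cages might act as the fast does, making an ability appear absent. I can only suspect this in deer mice. In C57BL/6J laboratory mice, however, limited evidence shows that isolation from 24 hours before observation weakens subsequent fear acquisition, for reasons nobody has established.

Leave your observers with their sisters before and between sessions, allow only about 15 minutes alone before conditioning, and monitor activity afterwards. To settle whether housing matters, run both grouped and single animals, each with tone-only controls, and test whether the gain from watching differs between them.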